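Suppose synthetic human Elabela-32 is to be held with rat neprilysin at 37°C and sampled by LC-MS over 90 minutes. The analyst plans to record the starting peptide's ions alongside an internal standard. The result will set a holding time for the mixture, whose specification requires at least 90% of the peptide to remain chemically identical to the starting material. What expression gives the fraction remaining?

The unmodified peptide's area U is proportional to its concentration and to injection response. Dividing by the internal standard's area S cancels the latter, and dividing by the starting ratio cancels the remaining constant:

Fraction remaining = [U(t)/S(t)] / [U(0)/S(0)].

Elabela-32 oxidizes in this mixture without detectable cleavage, which shifts its mass and lowers U. If the question were proteolysis, the oxidized full-length area would have to be added back. This specification, however, concerns chemically identical peptide, so oxidation is a real loss. Monitor the unmodified ions and use the expression as it stands.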